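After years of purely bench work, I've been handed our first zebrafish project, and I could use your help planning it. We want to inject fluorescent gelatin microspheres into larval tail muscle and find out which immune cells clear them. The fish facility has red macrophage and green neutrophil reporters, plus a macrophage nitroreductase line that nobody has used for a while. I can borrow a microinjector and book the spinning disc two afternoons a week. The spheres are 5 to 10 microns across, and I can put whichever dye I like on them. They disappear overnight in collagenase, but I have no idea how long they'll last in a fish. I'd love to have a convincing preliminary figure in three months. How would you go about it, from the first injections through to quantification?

I'd follow far-red spheres in larvae carrying both reporters, then ablate macrophages to see whether clearance slows.

1. Cross the nitroreductase line now to check fertility and expression, since raising replacements takes three months. Confirm approval for work beyond five days post fertilization.

2. Label the spheres covalently with Alexa Fluor 647 NHS ester and wash thoroughly. Check that they survive a week in buffer at 28.5°C, as insufficiently crosslinked gelatin can simply dissolve.

3. Spend weeks one to three practising on tricaine-anaesthetized larvae at two to three days old. Aim for one to five spheres in 1 to 2 nl, in a somite above the cloaca. Start with a bevelled 15 micron tip, and suspend strained spheres in 2% polyvinylpyrrolidone to reduce clogging.

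4. In weeks four and five, pilot about fifteen larvae, housed individually. Mount in 1% low-melting agarose and collect 20x stacks at 2 micron steps on days zero and three, staggering other batches to cover days one and two. Film one afternoon at three-minute intervals. Include vehicle injections for the wound response and polystyrene beads as a nondegradable control. If the gelatin barely changes, reduce crosslinking.

5. Use weeks six to ten for ablation, starting 5 to 10 mM metronidazole a day before injection, refreshed daily and protected from light. Include drug-treated nontransgenic siblings and untreated carriers, and count macrophages at the injection site. If clearance is unchanged and even a few remain, report their role as unresolved, since the survivors might suffice. Aim for fifteen to twenty larvae per group across three clutches. Clodronate liposomes are your fallback if the line fails.

6. Finish by measuring sphere volume and integrated fluorescence relative to day zero, blinded and with each larva as one replicate. Score engulfment in orthogonal views, and measure intracellular dye separately because it can outlast the gelatin.

For the figure, show an image sequence, recruitment counts for both cell types and clearance curves with and without macrophages.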